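It is easy to misread binding to a "dead" TRC40 mutant as binding outside its cargo groove. Negative charges placed in that groove expel most membrane proteins, but some apparently still use it, possibly attracted by the charge.

Likewise, volunteers adapting to a rotated cursor probably keep aiming a little when told to stop, inflating estimates of unconscious learning. By different mechanisms, both methods leave some of what they were meant to exclude.

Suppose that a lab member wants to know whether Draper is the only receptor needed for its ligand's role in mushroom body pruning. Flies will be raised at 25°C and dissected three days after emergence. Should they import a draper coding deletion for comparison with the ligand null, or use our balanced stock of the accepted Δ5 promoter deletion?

The second option trusts an impairment to be total, so any surviving function will be attributed elsewhere. Δ5 is our altered groove or imperfectly obeyed instruction, and the pruning it permits would suggest an extra receptor.

Import the deletion. Δ5 retains Draper and leaves most mushroom bodies normal, while a coding null disrupts pruning with full penetrance.

1. Blot pupal brains from both alleles and wild type, checking which isoforms the antibody detects.
2. Score all three beside the ligand null for penetrance and severity.
3. Confirm the null's phenotype by rescue or over a deficiency.
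4. Pursue redundant receptors only if the verified null is milder than ligand loss.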